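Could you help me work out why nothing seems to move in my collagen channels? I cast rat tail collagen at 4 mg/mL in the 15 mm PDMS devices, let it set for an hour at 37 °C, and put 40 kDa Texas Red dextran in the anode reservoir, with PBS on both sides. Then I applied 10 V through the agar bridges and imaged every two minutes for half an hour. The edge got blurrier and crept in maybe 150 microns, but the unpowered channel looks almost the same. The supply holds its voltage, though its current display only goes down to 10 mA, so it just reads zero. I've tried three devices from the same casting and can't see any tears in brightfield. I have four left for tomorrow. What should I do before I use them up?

Measure the current in a used device first. My best bet is that the circuit works but there is little to drive the dextran. It is nearly neutral and relies on electroosmotic flow, which is weak because collagen has little net charge in PBS. Your blurring looks like diffusion.

The other likely cause is voltage lost in the bridges or at a bubble. Put a multimeter in series, then measure between the reservoirs with Ag/AgCl wires. The full 10 V should give roughly 1 mA per square millimetre of channel cross-section, so your display's zero tells you nothing.

- If current and reservoir voltage are both low, remake the bridges shorter and wider, or raise the supply until the gel sees 7 to 10 V.
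- If voltage is present but current is near zero, look for trapped air at the gel ends and rewet them.
- If both look right, add fluorescein to the cathode reservoir. It should travel millimetres towards the anode in half an hour.

If fluorescein moves and dextran doesn't, your devices are fine. Tomorrow, try one at 20 to 30 V for an hour beside an unpowered control, watching for heating and keeping reservoir levels equal. Save the other two. If movement is still negligible, use a charged dextran, or blend in an anionic polymer next casting if you need to carry neutral cargo.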